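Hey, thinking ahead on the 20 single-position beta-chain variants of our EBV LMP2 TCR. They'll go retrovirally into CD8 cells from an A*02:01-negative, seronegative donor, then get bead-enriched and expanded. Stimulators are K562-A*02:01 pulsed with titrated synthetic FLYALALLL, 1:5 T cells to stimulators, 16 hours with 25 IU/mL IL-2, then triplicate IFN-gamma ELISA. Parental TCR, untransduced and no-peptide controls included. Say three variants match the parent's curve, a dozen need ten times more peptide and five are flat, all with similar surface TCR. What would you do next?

With similar surface TCR, I'd read that as three tolerated substitutions, twelve that cost about tenfold in sensitivity, and five that abolish detectable recognition over your dose range.

What could undo that is the peptide pulsing, since it skips processing and can load far more HLA than a cell would naturally. A weak receptor can look fine at a saturating dose. But you've titrated, and the three match the parent along the curve, including where peptide is limiting. Processing determines how much FLYALALLL reaches the surface, and the complex is the same one whichever variant is looking at it, so there's little reason for the ranking to change.

I'd take the three forward alongside the parent, confirm their EC50s in a second donor, and move on to killing of A*02:01-positive, LMP2-expressing targets and the usual specificity panel. I'd deprioritise the twelve and use them, with the five flat ones, to map the positions important for recognition. Your ranking holds, and those three are the variants that retain parental sensitivity.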